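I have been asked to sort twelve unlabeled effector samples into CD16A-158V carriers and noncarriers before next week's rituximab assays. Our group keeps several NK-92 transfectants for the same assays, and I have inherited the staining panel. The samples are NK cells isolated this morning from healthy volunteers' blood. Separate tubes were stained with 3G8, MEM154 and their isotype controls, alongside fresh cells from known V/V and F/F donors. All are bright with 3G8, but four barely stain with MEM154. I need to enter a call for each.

Before I call those four F/F, I should ask whether MEM154 could have seen V on these cells. It can fail on NK-92 transfectants, where a V line may be clearly 3G8-positive yet stain weakly with MEM154. The probable reason is that those lines carry far less receptor than primary NK cells. A donor control cannot vouch for such a line, and I would assign it by sequencing.

My samples, though, are primary NK cells isolated today. They have the high receptor density at which this antibody pair works, and my reference donors are the same kind of material. The usual reading applies, so I will proceed as follows.

1. I will gate on live, single, CD3-negative, CD56-dim cells, using the same instrument settings throughout.
2. For each antibody, I will divide its geometric mean fluorescence by that of its isotype control.
3. I will check that each sample's 3G8 value is in the same general range as the references. This clone detects both variants, although it binds V somewhat better.
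4. I will confirm that MEM154 clearly separates the V/V reference from the F/F reference in this run.
5. I will compare each sample's MEM154 value, and its ratio to 3G8, with those references. Strong staining indicates at least one V allele. Weak staining that matches the F/F reference, together with bright 3G8, indicates F/F.

I only need carrier status, so I do not have to separate V/V from V/F. If a sample falls ambiguously between the references, I will genotype that one.

Provided the references separate as expected, the four weak samples go into the sheet as "158F/F by antibody phenotype" and the strongly stained samples as "158V carrier." Then I can schedule the assays.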